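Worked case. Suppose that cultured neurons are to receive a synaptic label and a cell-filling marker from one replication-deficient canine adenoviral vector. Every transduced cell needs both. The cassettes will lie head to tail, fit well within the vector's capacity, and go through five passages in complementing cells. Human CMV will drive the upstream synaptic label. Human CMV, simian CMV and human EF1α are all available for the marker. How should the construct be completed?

Size, normally the first constraint on a two-gene vector, can be set aside because both cassettes fit. The more consequential point is that the second promoter may create a repeat of the first. A genome bearing similar sequences in the same orientation can lose the region between them during replication. Overall similarity is a poor guide to this risk, probably because the exchange needs only short runs of matching bases.

The region at stake here encodes the synaptic label. A vector lacking it would still grow and fill neurons with marker, and those neurons might be scored as having few synapses.

A second human CMV promoter is easily rejected, but simian CMV is tempting, since it shares only about 61% identity with the human one. Nevertheless, the pair can recombine in a chimpanzee adenoviral vector, with near-total loss of the intervening gene in three passages. The evidence is narrow, so similar behaviour in a canine vector is suspected rather than established.

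Choose EF1α, which has no common origin with CMV, and accept a possibly dimmer marker. End the cassettes with different polyadenylation signals. Because the construct is new, extract DNA from purified fifth-passage vector and digest it alongside the parental plasmid, choosing enzymes that free the synaptic label gene as its own fragment. Accept the stock if that fragment keeps its intensity relative to the backbone and there are no unexpected bands.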